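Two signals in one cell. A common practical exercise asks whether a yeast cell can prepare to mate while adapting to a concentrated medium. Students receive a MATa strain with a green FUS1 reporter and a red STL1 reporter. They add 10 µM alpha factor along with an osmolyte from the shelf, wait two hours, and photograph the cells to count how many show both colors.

The osmolyte should be 0.75 M KCl. Although 1 M sorbitol seems gentler, with this much pheromone it can kill about a third of cells in two hours, against roughly one in twenty for KCl. Dead cells can glow red without making reporter, so the two responses falsely appear mutually exclusive. These proportions come from one strain background and need checking locally. Stain the doubly treated culture with 0.01% methylene blue and divide blue cells by total cells. Exclude dead cells independently of reporter color, and state the fraction excluded.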